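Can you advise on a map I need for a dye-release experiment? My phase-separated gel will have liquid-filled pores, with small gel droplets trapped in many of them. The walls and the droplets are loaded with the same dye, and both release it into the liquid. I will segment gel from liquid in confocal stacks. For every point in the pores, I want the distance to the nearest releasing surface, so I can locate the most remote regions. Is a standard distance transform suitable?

A map made after hastily clearing the droplets from the mask would overstate the distances around them. It could even mark a pore centre as the most remote location when a dye source sits right there.

Clearing them is worth trying when the goal is wall-to-wall pore diameter. A distance transform treats a droplet as a boundary, so a small central one can halve the apparent size of a pore. In your gel, however, the droplets release dye just as the walls do. The nearest gel surface of either kind is exactly the one you want, and the standard transform finds it.

1. Segment each stack into gel and liquid, keeping both walls and droplets in the gel class. Overlay the mask on the images to confirm that it follows both.

2. Turn off automatic hole filling and any size filter that would delete real droplets.

3. Enter the physical voxel dimensions, including the slice spacing, which often differs from the pixel width.

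4. Run a 3D Euclidean distance transform on the liquid, so that each liquid voxel receives its distance to the nearest gel. Use that value directly, without doubling it.

5. Exclude voxels that lie closer to a stack face than to any visible gel, since a nearer source could be just outside the image. Image a generous margin around the pores of interest so that you lose few of them.

6. Display the map in micrometres, plot the distribution of distances, and locate the highest values. Label the quantity as distance to the nearest dye-releasing surface.

Expect short distances around each droplet, and expect the most remote points in a pore with a central droplet to lie between it and the wall. Those features describe your sources correctly. Run the transform on the original mask, with every droplet left in place.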